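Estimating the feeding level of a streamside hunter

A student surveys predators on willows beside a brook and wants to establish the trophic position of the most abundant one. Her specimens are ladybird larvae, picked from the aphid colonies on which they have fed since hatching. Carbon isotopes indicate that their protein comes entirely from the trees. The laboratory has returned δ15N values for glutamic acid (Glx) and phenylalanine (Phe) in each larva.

The predator's identity determines the equation. Spiders appear to widen the Glx−Phe difference by only about 1.9‰, so they come out about 0.75 levels too low unless their step is counted separately. These larvae are insects feeding on aphids, and no spider lies anywhere in the chain. The ordinary enrichment of 7.64‰ therefore applies throughout. With willow as a C3 source, the producer difference is −8.4‰, and the student should use the standard form:

Trophic position = 1 + (δ15N_Glx − δ15N_Phe + 8.4)/7.64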